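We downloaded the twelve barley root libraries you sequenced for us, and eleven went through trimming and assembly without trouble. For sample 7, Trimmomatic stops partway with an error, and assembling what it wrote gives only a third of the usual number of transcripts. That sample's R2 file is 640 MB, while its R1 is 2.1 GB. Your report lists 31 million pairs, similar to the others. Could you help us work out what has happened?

Your copy of sample 7's R2 file is almost certainly truncated, most likely by an interrupted download. R1 and R2 should be similar in size, and 640 MB is about 30% of 2.1 GB. Trimmomatic would stop where R2 ends, leaving roughly 9 million pairs, which explains the small assembly.

To confirm this, run gzip -t on the R2 file. An "unexpected end of file" message means it is incomplete. The possible causes, likeliest first, are these:

- The download was interrupted. Download R2 again into a new folder, preferably with wget -c or another tool that can resume. If it arrives at around 2 GB and passes the test, that should solve it.
- Your disk or quota filled up during the download or a later copy. Check with df -h and your quota tool, and free some space before retrying.
- The file on our server is incomplete. If the fresh copy is again 640 MB, or the link has expired, send us the project number and file name. We will check our original and upload it again, or regenerate it from the run data if those are still held.

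Before rerunning, compare the md5sum of both files with our checksums, which we can send if you don't have them. Then count the lines in each with zcat yourfile.fastq.gz | wc -l. The counts should be identical, at about 124 million lines for 31 million pairs.

Once they match, delete sample 7's partial trimming output and assemble in a fresh directory, since assemblers such as Trinity can resume from old intermediate files. Redo any pooled assembly or counts that included the partial data. It is also worth verifying the checksums for the other eleven libraries, and adding set -euo pipefail to your Bash script so that a failed step stops the run.

Since our report shows a normal yield for this library, it is very unlikely to need resequencing.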